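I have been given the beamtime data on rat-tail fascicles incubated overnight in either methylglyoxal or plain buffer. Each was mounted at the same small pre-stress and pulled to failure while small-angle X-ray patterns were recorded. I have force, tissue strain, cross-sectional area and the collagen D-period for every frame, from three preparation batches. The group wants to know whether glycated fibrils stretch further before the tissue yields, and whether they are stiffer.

Before calculating strain, I need to compare D₀, the period at pre-stress, between groups. Methylglyoxal can shorten it by 1–2 nm, and a native fibril only extends a little over 2 nm before yield. With (D − D₀)/D₀, a fibril that started shorter could look almost twice as extensible while finishing at the same period.

If the shift is negligible, ordinary strain will do. Otherwise, I'll plot stress against absolute D for every fascicle and read D at tissue yield, defined by a 0.2% strain offset. I'll inspect the peaks there and fit two Gaussians to any that have split.

Taking Δ as treated minus control, Δextension = ΔD_yield − ΔD₀. Each term gets a confidence interval, with batch as a factor. Only ΔD_yield can support a claim of reaching a longer period. Percentage strain goes alongside, describing extension from the mounted state.

For stiffness, I'll divide tissue stress by the fibril area fraction, about 0.74, assuming the matrix carries negligible load. The maximum slope of that smoothed stress against D gives MPa/nm.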